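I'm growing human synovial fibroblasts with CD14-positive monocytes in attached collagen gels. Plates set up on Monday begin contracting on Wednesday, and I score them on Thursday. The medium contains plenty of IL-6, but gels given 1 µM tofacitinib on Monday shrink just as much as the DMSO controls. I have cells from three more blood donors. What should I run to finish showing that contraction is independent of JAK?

Try giving the first dose on Tuesday before you draw that conclusion. In these co-cultures, tofacitinib can do almost nothing when present from the outset yet stop most contraction when introduced a day later. The reason is unsettled. Drug loss, adaptation and opposing early effects on monocytes are all possible, so topping up Monday's wells is no substitute for leaving some untreated until Tuesday.

On Monday, cast drug-free 250 µL gels in a 48-well plate, with roughly 200,000 fibroblasts and one million monocytes apiece. Allow 1 h at 37°C, cover with 750 µL medium and leave them attached. This is time zero. Give every donor three wells each for vehicle, Monday dosing and Tuesday dosing. The Monday wells get 10 µL of 100 µM tofacitinib, about 1 µM across gel plus medium, and the other two sets get matched DMSO. Include fibroblasts alone as a noncontracting baseline. Also treat some co-cultures with 5 µM SB-505124 now, since this TGF-β receptor inhibitor needs early addition to work as a control.

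On Tuesday, at 24 h, make sure the vehicle gels are still full size. Pipette the same tofacitinib dose into the Tuesday wells and DMSO into the rest. Don't change the medium, or you will discard the accumulated cytokines. If cells allow, dose another set on both days. Inhibition there would suggest fading drug activity, whereas failure despite a successful Tuesday-only dose would implicate early exposure.

Keep scanning daily. On Thursday, at 72 h, divide the area lost by the uncontracted area and multiply by 100. Compare donor means with their own vehicle means, treating Tuesday dosing as the primary comparison.

Accept a negative only after showing that phospho-STAT3 is suppressed in parallel gels. This schedule rests on few donors and one concentration, so try other times before Wednesday's onset if the answer is unclear.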